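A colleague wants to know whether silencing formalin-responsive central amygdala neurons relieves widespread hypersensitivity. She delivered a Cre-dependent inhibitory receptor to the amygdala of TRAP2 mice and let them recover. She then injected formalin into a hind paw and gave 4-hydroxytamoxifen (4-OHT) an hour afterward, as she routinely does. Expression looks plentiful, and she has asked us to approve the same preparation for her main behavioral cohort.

Change the labeling time first. Her receptor is probably also in neurons activated by handling and puncture, so silencing effects could not be assigned to formalin-responsive cells. Saline alone still raises labeling with a two-hour delay, whereas at five hours it is near baseline and formalin labeling persists. She should start with five hours, which also suits her interest in sensitization. Because that timing is provisional, she should compare formalin and saline at both delays against 4-OHT alone, keeping whichever leaves saline near baseline and formalin clearly above it.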